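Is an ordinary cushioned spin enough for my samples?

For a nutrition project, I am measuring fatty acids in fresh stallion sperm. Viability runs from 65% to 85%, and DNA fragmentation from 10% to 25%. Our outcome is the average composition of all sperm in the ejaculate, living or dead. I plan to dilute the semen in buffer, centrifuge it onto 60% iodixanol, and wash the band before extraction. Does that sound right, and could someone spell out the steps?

Best answer: Yes, your plan fits your question.

A cushion falls short when someone wants it to select viable, DNA-intact sperm. Dead and fragmented cells float on dense iodixanol alongside the good ones, so that job calls for semen loaded at 30% between 40% and 20% layers. Your outcome covers all sperm, living or dead, so the mixed band is exactly the sample you need. Selecting would discard many of the cells you mean to describe and could bias your average.

1. Remove the gel and mix the semen gently so that your aliquot is representative.
2. Measure the aliquot's volume and concentration to find the number of sperm loaded.
3. Dilute it 1:1 with warm isotonic buffer. Avoid milk or egg yolk extenders, which carry their own fats.
4. Put the suspension in a conical tube and slowly underlay it with 60% iodixanol. About 1 ml is ample in a 15 ml tube. Add no lighter layer, since that could hold back light, malformed sperm.
5. Centrifuge in a swing-out rotor at 1,000 × g for 20 minutes at room temperature.
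6. Lift off the supernatant and examine a drop under the microscope. If many sperm remain, spin it again and keep those cells too.
7. Collect the entire band with as little cushion as you can, and add any cells from the second spin.
8. Dilute generously with buffer, pellet the sperm and repeat the wash to clear residual iodixanol and seminal plasma.
9. Resuspend and count. Recovery is final volume times concentration, divided by sperm loaded.
10. Extract a fixed number of sperm from each sample, keeping handling times the same throughout.

Practise on one spare sample first. You should get most of the cells back. If you don't, look for them in the supernatant and washes before processing the rest.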